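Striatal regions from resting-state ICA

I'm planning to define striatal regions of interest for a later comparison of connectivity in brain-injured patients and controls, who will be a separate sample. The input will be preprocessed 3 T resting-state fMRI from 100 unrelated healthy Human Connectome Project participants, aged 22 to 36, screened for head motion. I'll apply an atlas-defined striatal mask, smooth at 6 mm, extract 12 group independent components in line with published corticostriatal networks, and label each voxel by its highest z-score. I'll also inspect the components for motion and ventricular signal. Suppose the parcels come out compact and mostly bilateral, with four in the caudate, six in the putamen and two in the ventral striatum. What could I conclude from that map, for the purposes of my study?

Group ICA relies on aligned anatomy and shared signal fluctuations, and 100 healthy, motion-screened adults suit it well. Striatal signal is weaker than cortical signal, but pooling helps, and I'm inspecting for artefacts.

Would another component number change the map? Certainly, since parcels would split or merge. That would matter if I claimed that the striatum has exactly twelve natural units, but I only need a reasonable partition fixed independently of my comparison. Likewise, 6 mm smoothing encourages compactness and blurs borders, but it hardly explains matching parcels in widely separated left and right putamen.

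The method also assumes that these regions transfer to other brains. Injured participants may have enlarged ventricles and smaller caudates, so I'll check registration and tissue overlap in that sample. This is a requirement of the later analysis and doesn't undermine the map.

I can conclude that I have an anatomically plausible, independently derived set of twelve regions, suitable for the planned comparison and free of circularity. I'd fix them now and proceed, describing the four caudate, six putamen and two ventral parcels as a working subdivision at my chosen resolution.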